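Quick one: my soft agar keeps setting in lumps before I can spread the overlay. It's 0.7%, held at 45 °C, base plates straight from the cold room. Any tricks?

The cold plates are almost certainly chilling the agar on contact. Warm them at 37 °C for 30 to 60 minutes, with lids ajar to clear condensation, and take out a few at a time. Add room-temperature culture to 3 to 4 mL of soft agar per 90 mm plate, mix briefly, pour at once and tilt to cover.

If there are lumps in the tube before you pour, the agar is either incompletely melted or cooling in the bath. Boil it until completely clear, since 45 °C won't remelt it, and keep the water above the agar level. Holding it at 48 to 50 °C buys extra time, and most bacteria tolerate that briefly.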